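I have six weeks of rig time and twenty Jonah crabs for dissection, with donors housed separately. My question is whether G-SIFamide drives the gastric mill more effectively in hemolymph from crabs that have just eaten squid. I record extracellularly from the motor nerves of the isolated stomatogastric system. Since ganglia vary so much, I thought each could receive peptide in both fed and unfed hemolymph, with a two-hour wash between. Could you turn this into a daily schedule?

Make one major change: randomly assign ten ganglia to fed hemolymph and ten to unfed, and challenge each once.

After 1 μM G-SIFamide in hemolymph, a ganglion loses most of its gastric mill response, and even six hours of washing cannot be counted on to restore it. Your second sample would look weak whatever it contained. Reversing the order in half the preparations would only dilute any feeding effect. Routine checks would not warn you, since the peptide still speeds the pyloric rhythm, the dorsal gastric (DG) neuron may still burst, and 1 μM in saline seldom evokes a gastric mill rhythm anyway.

Follow this schedule each day.

1. Draw hemolymph one hour after feeding or after at least 24 hours without food, and chill it.
2. Desheath the ganglion, surround it with a 300–500 μL petroleum jelly well, cut descending inputs, and wait 30 minutes.
3. Incubate for 15 minutes in saline, then 15 in saline with 1 μM peptide, which causes no evident desensitization. Exchange each solution three times, handling all alike because static wells warm.
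4. Superfuse saline for 60–90 minutes.
5. Apply the assigned hemolymph for 15 minutes, expecting only pyloric slowing.
6. Go straight to that hemolymph with freshly added 1 μM peptide for 15 minutes.

Skip the first minute and label four 200-second segments rhythmic, irregular, or nonrhythmic. Look for inferior cardiac bursts lasting a second or more, with pyloric interruptions and coordinated lateral gastric, anterior median, and DG firing. Do not insist on strict alternation.

Compare rhythmic fractions and long burst counts with ganglia as replicates, and report confidence intervals because the feeding effect is not firmly established. Keep repeat applications out of this comparison. Any 10 μM saline benchmark needs its own ganglia, since it also desensitizes.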